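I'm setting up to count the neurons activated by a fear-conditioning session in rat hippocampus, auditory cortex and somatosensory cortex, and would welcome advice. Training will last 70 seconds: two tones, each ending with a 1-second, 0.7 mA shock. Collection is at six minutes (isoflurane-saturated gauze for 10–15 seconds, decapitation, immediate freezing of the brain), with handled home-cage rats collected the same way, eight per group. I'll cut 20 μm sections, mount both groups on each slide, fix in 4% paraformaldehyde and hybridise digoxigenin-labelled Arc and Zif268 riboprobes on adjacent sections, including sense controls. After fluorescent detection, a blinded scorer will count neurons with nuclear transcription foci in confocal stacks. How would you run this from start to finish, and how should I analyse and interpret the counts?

Trained rats should show more neurons with Arc and Zif268 foci. These appear within about two minutes of activation and fade by roughly fifteen, so six minutes suits them well.

Could isoflurane erase them by suppressing transcription? That would require nascent RNA to finish and leave the gene, which takes minutes. Your exposure lasts 10–15 seconds, after the foci have formed, so it won't matter.

Time collection consistently from training onset, alternate groups, and keep waiting rats away from the tones. Freeze in chilled isopentane, section RNase-free, fix, acetylate and hybridise overnight. Wash stringently, quench peroxidase, detect with anti-digoxigenin-HRP and tyramide, and counterstain with DAPI. Confirm that sense slides are blank, then image matched fields at fixed settings, counting only whole neuronal nuclei.

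Calculate the percentage positive per rat, region and gene, separating CA1, CA3 and dentate gyrus. Compare groups with rats as the replicates (eight each), correcting for multiple comparisons. The excess over home-cage levels measures neurons activated by the session as a whole, including context, tone and shock.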